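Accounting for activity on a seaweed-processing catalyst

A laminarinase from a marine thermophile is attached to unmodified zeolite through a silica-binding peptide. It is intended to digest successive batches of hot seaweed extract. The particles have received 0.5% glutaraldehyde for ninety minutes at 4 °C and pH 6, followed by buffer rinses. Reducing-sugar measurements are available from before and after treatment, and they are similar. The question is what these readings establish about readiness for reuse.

A hasty report would count all the remaining activity as permanently attached, and could overstate that quantity about twofold.

Let S be starting activity. Treatment divides it into securely retained activity F, reversibly held activity R, and activity D that is destroyed or hidden by slow diffusion. Thus S = F + R + D.

The peptide survives buffer rinsing, so a rinsed pellet reports F + R. Similar readings before and after treatment show only that D is small.

Separating F from R requires displacing the peptide. If displacement is complete, the summed eluate activity E estimates R, and the remaining pellet activity P estimates F. It follows that D ≈ S − P − E. A large E calls for more crosslinking, while a large D suggests damage or restricted access.

Chemistry indicates which to expect. With no amines on the mineral, converting R into F requires a web of bonds between proteins. Low loading, cold and mild acidity probably slow its growth. Consequently R is the main concern at 0.5%, and eliminating it can take about 10%.

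The procedure follows from this balance.

1. Load 20 µg of enzyme per 5 mg of zeolite, rinse in 50 mM phosphate at pH 6, and measure S.
2. Add 100 µL of 10% glutaraldehyde. This takes 100 × 10 ÷ 25 = 40 µL of 25% stock, plus 60 µL of buffer.
3. Turn the tube at 4 °C for 1.5 hours, then give three 500 µL rinses.
4. Elute an aliquot three times for five minutes in room-temperature 1 M betaine, pH 6. Confirm release from an uncrosslinked control.
5. Measure E and P under matched conditions, scaled to the same amount of solid as S.
6. Follow both preparations through repeated seaweed digestions.

The balance does not prove 10% optimal, and support for that value is limited to a few glycosidases. If protein permits, span 0.5% to 10% and select the lowest concentration giving undetectable E with high P.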